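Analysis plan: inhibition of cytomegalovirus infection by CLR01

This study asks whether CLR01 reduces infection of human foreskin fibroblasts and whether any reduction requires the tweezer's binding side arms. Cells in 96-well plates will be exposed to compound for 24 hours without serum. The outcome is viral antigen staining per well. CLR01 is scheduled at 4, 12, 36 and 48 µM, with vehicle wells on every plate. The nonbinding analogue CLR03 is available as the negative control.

We will compare CLR01 with equimolar CLR03 only where both are tolerated, provisionally at 4 and 12 µM. Higher CLR01 doses will be compared with vehicle, with parallel viability measurements and no specificity claim. In these conditions CLR03 can reduce viability above 16.7 µM, whereas CLR01 spares cells through 50 µM. Damaged control wells would yield less antigen and understate specific inhibition. Because that threshold is weakly established, a preliminary titration under assay conditions will fix each compound's limit, requiring MTT values and nuclear counts of at least 90% of vehicle.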